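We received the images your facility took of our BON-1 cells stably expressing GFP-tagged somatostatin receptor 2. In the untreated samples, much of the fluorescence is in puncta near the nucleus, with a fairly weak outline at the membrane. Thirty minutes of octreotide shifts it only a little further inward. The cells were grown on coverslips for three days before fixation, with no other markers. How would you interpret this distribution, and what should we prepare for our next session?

My best bet is that the receptor is already internalised by somatostatin, which BON-1 cells can secrete into the medium over three days. Activated SSTR2 collects around the trans-Golgi network, leaving octreotide little to move. Alternatively, overexpression or tagging may cause retention or lysosomal accumulation.

For next time, compare three-day medium with cultures washed and refed several times over two to four hours, and with overnight SSTR2 antagonist (about 1 µM JR11). Prepare each with and without 100 nM octreotide for 30 minutes, washing out antagonist first. Restored membrane signal would support autocrine stimulation and give you a usable baseline.

Label the surface with wheat germ agglutinin before permeabilising, and stain separate coverslips for TGN46 and LAMP1. If puncta persist, especially in bright cells, sort for low expression, then consider moving the tag.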